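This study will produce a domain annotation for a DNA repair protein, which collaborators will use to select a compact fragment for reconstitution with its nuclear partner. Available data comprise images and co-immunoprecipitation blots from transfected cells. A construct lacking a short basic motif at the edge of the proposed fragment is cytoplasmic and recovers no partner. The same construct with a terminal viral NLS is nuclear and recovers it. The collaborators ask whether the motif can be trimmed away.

The motif will be annotated as unresolved for binding and retained pending point mutagenesis. The rescue cannot justify trimming, because the viral signal may supply a substitute basic binding element regardless of its position. A fragment lacking both could then fail to assemble. This explanation is untested, and the frequency of misleading rescue is unknown.

We will align the motif with the classical monopartite four-residue core and alter only the third residue, on which importin depends least. One construct will carry alanine and another a milder substitution. Neither will carry an extra NLS. Mutants confirmed as nuclear by imaging will be compared with wild type and the deletion by co-immunoprecipitation at similar inputs.

Reduced association in a nuclear mutant will count as evidence for a role beyond import, and the fragment will include the motif with its flanks, which may also contribute. Preserved association will not authorize trimming, since the other basic residues could serve both functions. Direct binding will be assessed separately, using purified fragments with and without the motif.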